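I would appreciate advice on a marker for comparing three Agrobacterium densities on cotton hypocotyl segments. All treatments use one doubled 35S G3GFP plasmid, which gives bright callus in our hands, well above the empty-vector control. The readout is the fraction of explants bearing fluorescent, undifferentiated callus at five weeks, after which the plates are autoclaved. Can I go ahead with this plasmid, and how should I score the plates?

Yes, use it. The choice among green variants becomes a concern when cotton goes through somatic embryogenesis. At that point G3GFP turns pale, although sfGFP and Clover remain bright at four months under the same doubled 35S promoter. Faint embryos would therefore cast suspicion on the variant, and a regeneration project would need its reporter validated after differentiation. Your experiment ends at five-week callus, where G3GFP is strong and you have already seen it work. There is no reason to reclone or add a regeneration comparison.

Assign explants randomly to the three densities, with replicate plates, and repeat the transformation on separate days. Set the positive threshold using empty-vector callus of the same age, and keep illumination, exposure and gain constant. With the treatment labels hidden, divide the number of explants bearing fluorescent callus by the number inoculated on each plate. Record browning and bacterial overgrowth too. Compare densities using plates as the experimental units and days as blocks, then choose the one that most reliably gives healthy, fluorescent callus.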